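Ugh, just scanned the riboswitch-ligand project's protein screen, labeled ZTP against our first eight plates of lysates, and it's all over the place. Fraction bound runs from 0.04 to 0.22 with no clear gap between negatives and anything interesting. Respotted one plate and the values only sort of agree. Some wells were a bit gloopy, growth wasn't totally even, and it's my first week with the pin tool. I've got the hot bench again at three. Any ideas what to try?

My best bet is uneven spotting, made worse by DNA in the gloopy wells. Poor agreement on respotting the same plate points more to transfer than to growth, so I'd use three o'clock to fix one plate before screening more.

- Viscous lysate loads unevenly on the pins and traps label in the center of the spot. Add Benzonase at about 25 U/mL or DNase I at 10 µg/mL, with 2 mM or more magnesium, for 20 to 30 minutes at room temperature. Then spin and take the supernatant.
- Pin technique takes a little practice. Rehearse with dye in buffer beforehand, keeping the dip depth and contact time constant, and come straight down onto dry, flat nitrocellulose. Wash and blot the pins between transfers.
- Uneven growth changes the background protein. Plot fraction bound against culture OD, if you have it, and even out the resuspension volumes next time if they correlate.

Before three, start the nuclease treatment on part of each lysate from the respotted plate, and look at the scan for smears or misplaced measurement circles.

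At the bench, pin treated and untreated samples in triplicate. Include buffer alone, eight wells of one pooled or empty-vector lysate, and a known ZTP binder if you have one. The riboswitch RNA could serve only if it's retained on the membrane, so don't rely on it. Hand-spot 2 µL from a dozen of the same wells too.

If the hand spots agree and the pinned ones don't, it's the tool or technique. If treatment tightens both, it was viscosity. If both stay noisy, dilute the lysates twofold and check that the spots are dry and adequately exposed. I'd want replicates within about 0.02 before moving on.

Having no gap may simply mean no hits yet, which is quite plausible in eight plates. Once the spots behave, retest wells more than three robust standard deviations above their plate median, with and without excess cold ZTP.

If replicates agree but the background stays high, general nucleotide-binding proteins may be hiding selective binders. Cold ATP or GTP at 100 µM might suppress them, though that's uncertain for ZTP, so try one plate first. If the background drops and any known binder holds up, screen every plate with and without it. Keep hits from either pass, since the competitor also hides real targets that bind both nucleotides.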